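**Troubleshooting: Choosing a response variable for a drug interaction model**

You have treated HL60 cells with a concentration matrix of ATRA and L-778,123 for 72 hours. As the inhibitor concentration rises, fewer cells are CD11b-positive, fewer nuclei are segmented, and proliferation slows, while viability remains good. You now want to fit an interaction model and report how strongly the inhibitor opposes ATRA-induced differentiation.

Such matrices can arise because sustained L-778,123 reduces surface CD11b and prevents segmentation while granulocytic genes still switch on. Fitting either measurement can manufacture antagonism. Growth is no substitute, because the inhibitor alone arrests it.

Fit the model to transcripts instead.

1. Repeat the matrix, retaining untreated and single-agent wells, and quantify ITGAM, ITGB2 and JAML by RT-qPCR at 72 hours.
2. Using a reference shown to be stable, calculate ΔCt = Ct(target) − Ct(reference) and fold induction = 2^(untreated ΔCt − sample ΔCt).
3. Wash duplicate ATRA wells, with and without inhibitor, at 24 hours. A 5 µM ATRA pulse suffices. If vehicle wells fail to differentiate after a lower dose, restore ATRA to both sets.
4. Confirm that washed cells develop surface markers and respiratory burst, even with unsegmented nuclei.

Induction that matches ATRA alone and far exceeds untreated and inhibitor-only wells argues against antagonism of differentiation. No cutoff is established, so claim antagonism only where induction in viable cells falls by more than the variation between independent experiments.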